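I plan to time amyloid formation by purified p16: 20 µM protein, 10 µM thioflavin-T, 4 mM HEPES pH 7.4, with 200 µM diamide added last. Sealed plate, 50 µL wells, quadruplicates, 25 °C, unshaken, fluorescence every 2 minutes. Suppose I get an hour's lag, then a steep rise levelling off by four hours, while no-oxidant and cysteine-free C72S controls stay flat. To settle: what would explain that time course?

The controls narrow things down considerably. Reduced p16 stays flat, so the protein does not assemble unaided over this period. C72S, given the same diamide, also stays flat, so the signal needs the cysteine and is not produced by oxidant acting on dye or buffer. Diamide converts thiols to disulfides, and since C72 is the only cysteine in p16, any disulfide must join two molecules. At a tenfold molar excess, there is ample oxidant to do this.

Could thioflavin-T be driving the assembly it reports? It binds fibrils, so it could shift the rates somewhat. However, 10 µM is an ordinary reporting concentration, at which such effects are usually modest, and the flat controls contain the same amount. The dye might nudge the half-time, but it would not account for a transition that depends on both oxidant and cysteine.

The shape follows from the steps involved. Dimers must first accumulate, lose their native helical fold and form nuclei, and these early species give little fluorescence. The lag therefore includes both oxidation and nucleation, and should not be read as the rate of either alone. Once enough growing ends exist, elongation adds cross-β structure quickly, possibly helped by new nuclei forming on existing fibrils, although a curve at one concentration cannot separate those routes. Growth then slows as the supply of protein able to assemble runs down.

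The time course is best explained by oxidation-triggered, nucleated amyloid formation. Diamide links p16 into C72 disulfide dimers, which rearrange and nucleate during the first hour, grow into thioflavin-T-binding fibrils during the steep rise, and are largely used up by four hours.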